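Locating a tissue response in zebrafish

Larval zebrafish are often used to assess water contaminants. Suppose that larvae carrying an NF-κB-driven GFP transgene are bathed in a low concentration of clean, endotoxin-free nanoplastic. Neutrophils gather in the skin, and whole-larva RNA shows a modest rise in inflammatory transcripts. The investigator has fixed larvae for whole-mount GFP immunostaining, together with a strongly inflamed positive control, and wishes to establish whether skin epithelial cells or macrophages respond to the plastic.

The deciding measurement should be target gene induction in each purified cell type. A reporter stain has a detection threshold, and a strong positive control does not reveal whether a mild response will cross it. In mouse lung, sterile particles can provoke inflammation without any cell staining for GFP. How far this extends to fish reporters is uncertain, so run both measurements and never exclude a cell type for lack of staining.

1. Sample whole larvae over several hours to a day, and locate the transcript peak. Retain earlier points for macrophages.
2. Expose at least four independent pools per condition to plastic, vehicle or the strong stimulus, matching age and harvest time. Each pool supplies one replicate.
3. Dissociate the larvae and sort the populations using lineage labels, such as krt4 and mpeg1 transgenes. Do not gate on the NF-κB reporter, which would discard weak responders.
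4. Verify purity, including the neutrophil marker mpx, because neutrophil RNA can imitate a macrophage response.
5. Perform qPCR for cxcl8a, il1b, tnfa and nfkbiaa, with two validated reference genes.
6. Calculate ΔCt as target Ct minus mean reference Ct. Relative abundance is 2^(−ΔCt). Induction is 2^(−ΔΔCt), where ΔΔCt is the exposed ΔCt minus the vehicle ΔCt of the same cell type.
7. Classify cells as responsive if several transcripts rise repeatably, whether or not GFP changes. If they respond only to the strong stimulus at every time tested, record no detectable response to plastic. Neither ingested particles nor high basal expression demonstrates a response.

Finally, ask whether the fractions account for the whole-larva signal. If they do not, the source may be another tissue or cells destroyed during dissociation. These data identify responders, but proving NF-κB activity needs a direct assay, and proving who summons the neutrophils needs ablation or a lineage-specific knockout.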